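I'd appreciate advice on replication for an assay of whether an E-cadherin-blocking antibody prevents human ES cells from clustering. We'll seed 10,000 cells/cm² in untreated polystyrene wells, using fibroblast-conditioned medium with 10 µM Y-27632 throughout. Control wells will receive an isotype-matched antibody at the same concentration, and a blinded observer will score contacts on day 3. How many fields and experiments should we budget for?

Nonspecific antibody effects are the usual objection, and your isotype control addresses them.

Before counting replicates, consider that a background ingredient acts on the process you hope to block. When routine conditions have already suppressed a behaviour, a second intervention has little left to remove, however often you repeat it. Your survival additive inhibits ROCK and so weakens the myosin II-dependent junctions that the antibody is meant to disrupt. Both groups could look scattered, and you might reject an effective antibody.

Sparse human ES cells in conditioned medium with continuous 10 µM Y-27632 attach to untreated plastic and self-renew with few contacts. On Matrigel, the same medium and dose leave colonies intact. Move the assay there, avoid 20 µM, which loosens junctions even on Matrigel, and confirm that your isotype controls form colonies.

Then stain for Oct3/4 and E-cadherin, using a detection antibody that the blocker doesn't interfere with. Divide the number of Oct3/4-positive cells with linear E-cadherin at shared borders by all Oct3/4-positive cells. Start with about 50–100 cells in at least five areas, in three independent experiments.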